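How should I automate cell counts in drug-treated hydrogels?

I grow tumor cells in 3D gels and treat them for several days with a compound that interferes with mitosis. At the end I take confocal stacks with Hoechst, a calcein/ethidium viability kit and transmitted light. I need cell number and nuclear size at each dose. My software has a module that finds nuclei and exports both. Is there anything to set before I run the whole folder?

Best answer: Your compound acts on mitosis, so it may damage the very structure you plan to count. Some such treatments leave cell bodies with no Hoechst-visible nucleus, and with high-dose FDI-6 this can be about half the cells. Ethidium may not flag them. Your module would skip them without warning, exaggerating cell loss, while counting pieces of broken nuclei as extra cells. Define cells from calcein instead.

1. Stain live gels with 2 µM calcein-AM and 4 µM ethidium homodimer-1 for 30 minutes, including 5 µg/mL Hoechst 33342 for the last 8.
2. Segment calcein bodies with nuclear seeding switched off, which is the setting that matters most. Disable roundness filters too, since affected cells can be thin. Add ethidium-positive dead cells and flag bodies seen only in transmitted light.
3. Give each body one row. Report inseparable clusters separately as colonies, by number and size.
4. Segment DNA independently and assign each piece to its enclosing body. Record fragment count, total nuclear size and a class of intact, fragmented or undetectable. Keep the undetectable rows, with nuclear size and shape missing.
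5. Set thresholds from background and vehicle cells at matching depths. Inspect treated cells before choosing debris cutoffs, so small fragments survive.
6. For each gel, report total cells, the fragmented fraction and f = cells without a detectable nucleus / all cells. Show f beside nuclear size, which describes only the remaining 1 − f.

Validate against blinded manual body counts in every condition, expecting f near zero in vehicle. Search full stacks for out-of-plane nuclei, and image unstained treated gels for compound fluorescence.

Missing signal could reflect quenching, uptake or efflux, so check with another DNA dye or lamin staining after fixation. The evidence comes from one compound at high concentration. If your pilot shows one nucleus in nearly every body under all treatments, your module is adequate.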